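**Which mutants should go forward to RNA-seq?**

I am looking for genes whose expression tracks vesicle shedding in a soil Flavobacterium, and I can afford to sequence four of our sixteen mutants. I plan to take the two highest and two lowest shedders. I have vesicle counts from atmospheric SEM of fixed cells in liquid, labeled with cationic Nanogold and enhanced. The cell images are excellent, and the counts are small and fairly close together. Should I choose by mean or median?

Recount before choosing by either. Gold labeling leaves released vesicles hard to see even when cells look excellent. Your lowest scorers might include strong shedders, and you would be paying to sequence nearly arbitrary groups.

Prepare replicate dishes through enhancement as before, then counterstain the lipid in a fume hood, washing with distilled water after each stain.

On day one, rinse with 0.15 M cacodylate plus 2 mM calcium chloride at pH 7.4. Incubate in that buffer with 2% osmium tetroxide and 1.5% potassium ferricyanide, then in filtered 1% thiocarbohydrazide, for 20 minutes apiece. Give 30 minutes in 2% aqueous osmium tetroxide, and hold overnight at 4 °C in 2% uranyl acetate. On day two, give 2 minutes in 0.4% lead citrate and image in 10 mg/mL glucose at 30 kV.

Rerank by vesicles per cell, checking counts per area too. How many escape this stain is unknown, so include purified vesicles and a medium blank. Finally, check your four candidates' supernatants, because the microscope misses vesicles that drift away from the film.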